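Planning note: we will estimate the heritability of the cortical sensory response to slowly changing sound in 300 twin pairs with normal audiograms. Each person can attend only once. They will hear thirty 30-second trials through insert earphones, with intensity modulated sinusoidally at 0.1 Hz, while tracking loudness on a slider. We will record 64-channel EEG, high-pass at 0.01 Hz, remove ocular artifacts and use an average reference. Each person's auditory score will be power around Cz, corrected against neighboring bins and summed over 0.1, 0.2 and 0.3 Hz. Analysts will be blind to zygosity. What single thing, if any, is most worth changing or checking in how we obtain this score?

The score captures any activity near Cz that repeats at 0.1 Hz or its harmonics. The first step is therefore to ask what, besides the auditory response, repeats every ten seconds.

Electrode drift and sweat potentials are large at these frequencies, but insofar as they are unrelated to the stimulus, they also occupy neighboring bins and mostly add noise. Thirty-second trials give bins 0.033 Hz apart, which is coarse but puts each target exactly on a bin, with two free bins between targets. The high-pass cutoff is a decade below the fundamental, ocular artifacts are removed, and insert earphones limit electrical pickup.

The slider is harder to dismiss. Tracking loudness means moving the hand at exactly 0.1 Hz, while speed and reversals recur at 0.2 Hz. Movement preparation, execution and somatosensory feedback all produce slow potentials near Cz, plausibly as large as the response to such gradual sound changes or larger. This activity falls in the scored bins, so it survives both the neighboring-bin correction and trial averaging. Regressing out slider position would remove auditory signal too, since good tracking makes the two nearly collinear, and overlapping scalp distributions make spatial separation uncertain.

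Motor physiology and tracking style can themselves be heritable. Three hundred pairs and blinded analysts could therefore deliver a convincing heritability estimate for a mixture of hearing and movement, with no second visit to repair it. Splitting the session between tracking and listening would expose the problem, but would halve the relevant data from only fifteen minutes of recording. Nothing in the stated aim requires continuous tracking, and attention can be maintained without it.

The serious risk is that movement-related activity will be scored as sensory response. The change most worth making is to remove the slider from the EEG trials and have participants listen while still, answering a brief loudness question after each trial ends.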